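**Handout: What else is in the score?**

Picture memory tests aim to measure how well people notice small changes. Credit often goes to anyone who calls an altered picture "new". Failing to retrieve the original earns that credit too, so poorly retrieved categories can seem well discriminated.

Network analyses ask whether disease genes have special connections. Those genes cluster in functions with unusual network positions, so random controls usually exaggerate their distinctiveness. Either way, a background characteristic gets counted as the property of interest.

**Exercise**

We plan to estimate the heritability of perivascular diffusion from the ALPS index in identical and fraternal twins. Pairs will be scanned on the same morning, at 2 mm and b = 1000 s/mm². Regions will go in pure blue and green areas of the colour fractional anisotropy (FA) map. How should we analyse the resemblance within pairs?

**Solution**

Begin with the score's ingredients, because a twin model will register resemblance in any of them. ALPS credits all left–right diffusion, including that along crossing nerve fibres. These correspond to forgetting, or to gene function. If identical twins are more alike in their crossings, inherited wiring could be reported as inherited perivascular flow.

Gene studies can match their controls, but here we should improve the measurement. Crossings raise ALPS despite pure colour and normal FA, so make a map that exposes them. Black out voxels where the middle-to-smallest eigenvalue ratio, λ2/λ3, exceeds about 1.8. Place 2 × 2 voxel regions clear of them, blind to pairing. Fit the twin model to both masked and ordinary indices, and treat a fall in heritability after masking as a possible contribution from fibre architecture.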